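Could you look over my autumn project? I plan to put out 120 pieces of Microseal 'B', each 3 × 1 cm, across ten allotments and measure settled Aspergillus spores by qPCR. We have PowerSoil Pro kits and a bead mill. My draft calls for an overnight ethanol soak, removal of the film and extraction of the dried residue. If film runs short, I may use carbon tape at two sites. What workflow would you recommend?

Delete the soak, which can leave a spore-covered piece with no qPCR signal at all. Beating the film can yield about as much DNA as free spores do. Both findings come from limited data, and outdoor recovery has not been quantified.

Bend each piece loosely double, edges alone touching, into a bead tube containing 800 µL of kit lysis solution. Give it three 45-second cycles at 4.5 m/s with 15-second rests, then ice it. Repeat that set, ice again and finish the kit, eluting in 36 µL of C6.

Rehearse in triplicate with about 10,000 spores dried onto each piece, alongside matching film-free doses and a blank film. Put known DNA into an aliquot of each extract, and dilute or clean and retest any that amplify late. Look for recovery within about twofold, then confirm it at allotment loads. Fewer than about 100 spores may go undetected, and larger catches occasionally fail.

Carbon tape can shed adhesive during extraction and give no signal. Even a substitute that stays intact needs its own spike test, so order enough Microseal 'B' for all ten sites.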